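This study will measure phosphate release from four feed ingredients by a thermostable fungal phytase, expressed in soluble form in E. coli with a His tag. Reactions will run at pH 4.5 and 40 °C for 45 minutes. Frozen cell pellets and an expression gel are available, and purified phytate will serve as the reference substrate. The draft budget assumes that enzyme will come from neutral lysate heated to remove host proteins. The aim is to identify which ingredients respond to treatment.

Enzyme will instead be prepared by unheated metal-affinity purification. Material that remains dissolved through heating at neutral pH can largely precipitate in acid, which could make a digestible ingredient appear resistant.

Clarified lysate will be bound to cobalt or nickel resin, washed with neutral buffer and eluted in a small volume at pH 7.4 with about 240 mM imidazole. It will be desalted into phosphate-free buffer at the same pH, because phosphate is the analyte. Acidification will occur only at reaction assembly, and the final pH will be measured.

Before any ingredient is tested, an aliquot will be held at working concentration, pH 4.5 and 40 °C for 45 minutes, then centrifuged. Supernatant and pellet will be compared by SDS-PAGE. A batch will qualify only if the enzyme remains soluble and hydrolyses the reference phytate. Negative results from other batches will be treated as uninterpretable.

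Evidence against heating is limited and comes from another enzyme, so the cheaper heated preparation may be substituted if it passes this same check.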